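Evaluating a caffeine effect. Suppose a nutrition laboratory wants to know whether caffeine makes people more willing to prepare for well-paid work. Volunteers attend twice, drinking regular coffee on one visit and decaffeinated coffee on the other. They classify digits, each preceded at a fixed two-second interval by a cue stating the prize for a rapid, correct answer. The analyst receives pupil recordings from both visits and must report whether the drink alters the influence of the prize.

Any verdict on caffeine requires a measure that detects the prize effect in the first place. Average size referenced to a pre-cue baseline may fail, since late preparation has barely enlarged the slow-moving pupil when the digit arrives. Dilation rate responds earlier. Fit a straight line to size over time, from 0.7 seconds before the digit to 0.3 seconds after, for every volunteer, drink and prize. Then compare the large-minus-small prize difference in slope between drinks. Because this interval is provisional, repeat with slightly altered limits, and also report size.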